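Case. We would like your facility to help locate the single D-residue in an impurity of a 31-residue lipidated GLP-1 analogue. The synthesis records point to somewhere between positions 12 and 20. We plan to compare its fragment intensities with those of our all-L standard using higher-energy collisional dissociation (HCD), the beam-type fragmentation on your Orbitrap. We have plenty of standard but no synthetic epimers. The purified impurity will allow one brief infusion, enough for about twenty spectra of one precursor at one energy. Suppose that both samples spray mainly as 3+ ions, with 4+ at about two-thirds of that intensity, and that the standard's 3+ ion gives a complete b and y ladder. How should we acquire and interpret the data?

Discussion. The tempting choice is the 3+ ion, because it is strongest and gives a complete ladder. But epimers have identical fragment masses, so coverage alone locates nothing. We need an intensity change that stays near the inverted residue, and I should ask what else could change intensities.

Sample concentration and instrument drift could, although normalised spectra and a standard run in the same session should handle most of that. The lipid is the same in both molecules. The harder problem is that a D-residue can change how the whole ion folds and where its protons sit, altering cleavage far from the substitution. Without synthetic epimers, we could mistake a large, reproducible, distant change for the site.

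How likely is that for each precursor? From my knowledge of the common lipidated analogues, they have two arginines and an N-terminal histidine, with the lysine acylated. If yours is similar, three protons can be held at basic sites and solvated by the folded backbone, making fragmentation sensitive to overall conformation. A fourth should be more mobile, and the added repulsion should extend the chain. Cleavage should then depend more on local geometry. The 3+ ion might well distinguish the epimers more strongly while locating the residue less faithfully.

Would 4+ cost too much? Two-thirds of the signal means only about 20% more counting noise at equal injection time. Its coverage is unknown, but we can explore that freely with the standard.

I would therefore spend the infusion on 4+. Beforehand, use the standard to find the lowest energy that gives well-measured cleavages across positions 12 to 20. Bracket the impurity with separate standard infusions at matched concentration to establish normal variation, since twenty consecutive scans are not independent replicates. Compare normalised intensities bond by bond, summing fragment charge states, and look for a concentrated change at adjacent bonds, ideally in both b and y ions.

I am moderately confident in this choice. Report such a cluster as the probable site, give or take a residue, and leave the position unassigned if the changes are scattered.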